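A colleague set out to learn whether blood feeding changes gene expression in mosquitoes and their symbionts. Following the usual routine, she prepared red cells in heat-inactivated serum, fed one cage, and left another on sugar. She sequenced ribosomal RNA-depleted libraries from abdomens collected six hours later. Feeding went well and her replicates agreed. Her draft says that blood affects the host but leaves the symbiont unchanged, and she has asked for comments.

The work is careful, but the conclusion goes beyond the meal tested. Heating removes some activities that persist in the midgut after a bite. It can reshape the host response and suppress a rise in symbiont transcripts. Agreement among replicates cannot expose this, because every fed replicate received the same treatment.

She should repeat the feeding with three simultaneous groups: sugar, heated serum and unheated serum. Each donor's serum should be divided, with half held at 56°C for 30 minutes, and both portions mixed 1:1 with the same washed cells. Four pools of five abdomens per group is a starting minimum. She should calculate symbiont reads per million host-mapped reads and estimate each pairwise contrast with its confidence interval. Unheated versus sugar supports claims about blood, while the two serum meals together reveal the effect of heating.

Evidence for this effect is limited, and some microbes respond alike to both meals, so her finding may hold. Until she checks, the draft should report no detectable symbiont change after a meal containing heat-inactivated serum.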